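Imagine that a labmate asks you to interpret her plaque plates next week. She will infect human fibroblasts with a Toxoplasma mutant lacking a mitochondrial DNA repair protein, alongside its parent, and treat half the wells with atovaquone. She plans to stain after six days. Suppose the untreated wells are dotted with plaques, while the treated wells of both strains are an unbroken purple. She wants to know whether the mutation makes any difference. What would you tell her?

A plaque appears only after repeated rounds of invasion, replication and host cell rupture have cleared a patch large enough to see. Unbroken purple tells you that this hasn't happened yet. It can't tell you that the parasites are dead.

Take the RH-derived mutant lacking TgMSH1. In 3 μM atovaquone, it is as blank as its parent at days 5–7. By day 12, it gives around two-thirds of its drug-free plaque count, and the parent around one-sixth. In all likelihood those survivors are multiplying at a crawl, although a pause until the drug decays would also fit.

Her mutant might be hiding a similar difference, and here is how she checks. She leaves the drug on and examines spare wells at high magnification on day 6 for clusters of healthy vacuoles. She fixes separate solvent plates while they are countable, and all treated wells together around day 12. Then she divides drug plaques by solvent plaques and multiplies by 100.

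Even a sensitive parent makes some late plaques. So tell her to wait for day 12, and to call the mutant sensitive if its survival is then no higher than the parent's.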